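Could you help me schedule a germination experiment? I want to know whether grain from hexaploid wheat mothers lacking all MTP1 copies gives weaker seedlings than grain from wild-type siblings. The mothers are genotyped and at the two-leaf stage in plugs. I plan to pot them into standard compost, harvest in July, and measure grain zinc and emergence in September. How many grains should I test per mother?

As planned, expect no knockout grain to test. Without MTP1, ordinary compost supplies enough zinc to sterilise both anthers and carpels, and halving soil zinc is insufficient.

Wash the roots completely clean now and move both genotypes into equal volumes of sand and perlite. Give otherwise complete feed containing 0.005 µM ZnSO₄ three times weekly until maturity. This rescue has had little testing, so check that pollen blackens with iodine just before anthesis. Size the germination test once grain has set, remembering that it will be low-zinc grain.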